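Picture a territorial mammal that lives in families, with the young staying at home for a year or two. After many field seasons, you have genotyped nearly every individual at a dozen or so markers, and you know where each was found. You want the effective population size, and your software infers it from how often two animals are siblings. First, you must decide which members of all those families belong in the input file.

Undispersed young cluster at the scale of one territory, so remove close kin only within that distance. You might expect wider removal to raise the estimate, since fewer siblings remain. In a near-census, however, it can cut the estimate by a third or more. The evidence comes only from wolves and the cause is unsettled, so try distances on either side. Favour the one that tracks effective size calculated from breeding records. For European wolves, the number of packs is a rough substitute, while other species need their own calibration.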